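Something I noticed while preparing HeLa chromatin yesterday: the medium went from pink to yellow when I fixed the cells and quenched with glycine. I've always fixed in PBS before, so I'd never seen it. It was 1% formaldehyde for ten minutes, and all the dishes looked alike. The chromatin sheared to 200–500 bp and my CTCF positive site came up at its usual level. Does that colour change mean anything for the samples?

No, the colour change is expected, and your samples are fine. Formaldehyde reacts with amino groups, including those on the glycine you add in large excess, and releases protons. The phenol red in the medium turns yellow once the pH falls below about 6.8. The same reaction happens in PBS, but there is no indicator to show it.

Shearing to 200–500 bp and normal CTCF enrichment are the checks that matter, so carry on with this chromatin. Next time, quench for the usual five minutes with 125 mM glycine, then promptly wash twice in cold PBS.

Do keep to one fixation method within any experiment you want to compare quantitatively. Serum proteins and amino acids in medium consume some of the formaldehyde, so crosslinking can be a little lighter than in PBS.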